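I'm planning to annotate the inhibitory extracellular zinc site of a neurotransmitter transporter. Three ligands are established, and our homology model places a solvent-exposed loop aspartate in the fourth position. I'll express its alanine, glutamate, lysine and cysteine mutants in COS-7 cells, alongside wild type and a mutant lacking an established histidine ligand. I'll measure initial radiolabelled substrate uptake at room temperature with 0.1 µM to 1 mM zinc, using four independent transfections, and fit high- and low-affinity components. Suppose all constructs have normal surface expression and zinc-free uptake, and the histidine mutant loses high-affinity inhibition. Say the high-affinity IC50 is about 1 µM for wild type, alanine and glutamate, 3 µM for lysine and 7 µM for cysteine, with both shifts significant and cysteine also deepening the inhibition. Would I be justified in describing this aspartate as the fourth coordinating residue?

Your alanine mutant is the most direct test, because it removes the carboxylate that would contact zinc. Losing a coordinating group should usually weaken binding substantially, yet the IC50 stays at about 1 µM. Glutamate tells you less, since it would be tolerated either at a flexible ligand position or at one that never touches the metal.

Could the assay be hiding a loss? Normal surface expression and zinc-free uptake argue against misfolding or a large change in transport, and the histidine mutant shows that you can detect damage to this site. Buffer components can bind zinc, so your nominal concentrations may overstate the free ion. But every construct sees the same solution, and you resolve a threefold shift, so this is unlikely to conceal a large effect of alanine. Water or a neighbouring side chain might replace the aspartate at little cost, but you have no evidence of that, and a homology model is least reliable in exposed loops.

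The two significant shifts come from side chains that bring chemistry of their own. Lysine adds bulk and a positive charge, which could weaken zinc binding threefold simply by sitting nearby. Cysteine adds a thiol, which can itself bind zinc or form a disulfide. It could recruit the metal into an altered site, or change which transporter conformation zinc stabilises. That would fit inhibition becoming deeper while requiring more zinc, since an IC50 reflects both binding and its coupling to transport. If either shift came simply from losing the aspartate, alanine should show it too. Counting them as evidence of coordination would assign the native protein a property that your substitutions created, though findings from different labs are mixed on whether a residue with this pattern contacts zinc.

So no, you would not be justified in calling it the fourth coordinating residue. I would write that the aspartate is dispensable for high-affinity zinc inhibition, and that substitutions there modify inhibition, consistent with a position near the site. I am confident of the first statement and less sure of proximity, because conformational effects can act at a distance. Leave the fourth ligand unassigned.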